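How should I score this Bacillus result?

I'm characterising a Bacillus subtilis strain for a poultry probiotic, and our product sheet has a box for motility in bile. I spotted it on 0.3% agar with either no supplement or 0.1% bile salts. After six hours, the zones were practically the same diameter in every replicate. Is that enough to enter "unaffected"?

Matching zones can arise when slower cells travel through a weaker gel, so leave that box open. Bile salts can soften your agar even at 0.1%. The evidence comes from one preparation, so test yours by seeing whether small beads sink further in sterile bile plates.

Next, gently wash mid-log cells grown with and without bile, spot them straight onto one batch of plain agar, and read the zones early. That equalises the gel, although recovery could erase an impairment. Before entering "unaffected", compare speed and the proportion swimming in broth with and without bile.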